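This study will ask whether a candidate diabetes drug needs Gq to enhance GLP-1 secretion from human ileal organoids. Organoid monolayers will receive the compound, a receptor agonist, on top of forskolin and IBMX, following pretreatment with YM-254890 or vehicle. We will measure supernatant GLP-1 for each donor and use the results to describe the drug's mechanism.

The first analysis will test whether the inhibitor changes stimulated secretion when the drug is absent. In mouse GLUTag cells, as little as 100 nM YM-254890 suppresses the forskolin/IBMX response. Whether organoids behave likewise is unknown, but if they do, a Gq-independent drug could look Gq-dependent.

Each donor will therefore supply basal, stimulus-only and stimulus-plus-drug wells under both pretreatments. If forskolin/IBMX is spared, we will retain it. Otherwise we will try 300 nM phorbol myristate acetate (PMA), whose response the inhibitor spares in GLUTag cells. We will verify that this holds in organoids and that the drug still has a measurable effect, since PMA can blunt receptor responses.

Within each pretreatment, we will calculate 100 × (stimulus plus drug)/(stimulus only) and also examine the raw concentrations. Any result resting solely on a suppressed background will be provisional. A clear effect unchanged by the inhibitor will count as not requiring Gq, although PMA might conceal a contribution through protein kinase C. We will claim support for Gq involvement if the drug's effect shrinks on a spared background.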